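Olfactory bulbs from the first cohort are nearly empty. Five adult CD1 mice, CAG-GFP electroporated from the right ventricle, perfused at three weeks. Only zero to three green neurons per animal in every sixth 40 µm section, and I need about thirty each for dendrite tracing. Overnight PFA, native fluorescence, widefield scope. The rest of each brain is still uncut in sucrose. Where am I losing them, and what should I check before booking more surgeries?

Most likely, few neurogenic cells were labelled in the first place. Adult electroporation largely hits cells in the ependymal layer and appears to miss the stem cell lineage that supplies most bulb neurons, so expect only a trickle even with good delivery. Plasmid dilution and native fluorescence after overnight PFA may then hide the neurons that do arrive. Your remaining tissue can separate these possibilities.

1. Stain spare bulb sections for GFP. Try chicken anti-GFP at about 1:1,000 with 0.3% Triton for one or two nights at 4°C, with a far-red secondary to avoid autofluorescence. Confirm that you have the right bulb. A big increase means detection was a major loss.

2. Cut the forebrains, ideally sagittally to show the ventricle and rostral migratory stream together, and stain for GFP and DCX. An empty wall means failed delivery, so check the needle track, the plasmid and electrode contact. Label on the septal side suggests the wrong orientation, as the positive paddle should be on the right.

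3. If the lateral wall is green, look at which cells are labelled. Cuboidal, S100β-positive lining cells with an empty stream suggest mostly ependymal labelling. Many green neuroblasts still in the stream would justify a longer wait, but that is less likely at three weeks.

4. Stain all remaining bulb sections if you kept them. Your counts imply up to about 18 visible neurons per animal, so complete sampling plus antibody could rescue the best mice, although many dendrites will be cut at 40 µm.

If delivery was the problem, pilot the correction in two or three mice and examine the wall after three to five days, though neurons may still be scarce. If delivery was good, a GFAP promoter or a permanent label such as piggyBac is unlikely to help enough, because the plasmid enters the same cells. Instead, inject GFP retrovirus into the SVZ or lentivirus into the stream, or give tamoxifen to GFAP-CreERT2 reporter mice. Virus would be my choice either way if you only need neurons to trace. For that cohort, postfix for two to four hours, cut at 100 µm or more and collect confocal stacks.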